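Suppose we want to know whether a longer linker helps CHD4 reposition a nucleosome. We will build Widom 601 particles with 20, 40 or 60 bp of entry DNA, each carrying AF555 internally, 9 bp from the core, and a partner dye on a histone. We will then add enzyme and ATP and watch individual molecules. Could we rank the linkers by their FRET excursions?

You might partly be ranking binding. On nucleosomes like these, CHD4 needs no ATP to generate about half the rise, with resets just about as common. Neither feature proves powered movement. The dye also makes repositioning less complete, though laboratories disagree in their results, so test each construct against its undyed twin in a native-gel sliding assay, identically stained.

Next, for every linker, record enzyme without nucleotide and enzyme with non-hydrolysable AMP-PNP. Whatever rise ATP adds above those belongs to hydrolysis, and that is the quantity you should compare across linkers.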